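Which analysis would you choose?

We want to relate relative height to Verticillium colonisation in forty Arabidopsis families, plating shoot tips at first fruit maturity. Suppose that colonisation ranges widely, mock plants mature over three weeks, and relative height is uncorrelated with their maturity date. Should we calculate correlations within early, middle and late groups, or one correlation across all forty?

Pooling unlike entries is risky when an incidental difference contributes to their scores. Neuron pairs, for instance, can rank highly for excitation merely because one's spikes forecast the other's silence.

The equivalent concern here is development time. Slow families can be both more stunted and less colonised, which probably produces a height–colonisation correlation near +0.3 despite separate loci. But that path needs both links: its size is maturity's correlation with height multiplied by maturity's correlation with colonisation.

Your first factor is zero, so the product is too. Splitting would just give three noisy estimates. Calculate one correlation across all forty families, bootstrap them for an interval, and report it as usual.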